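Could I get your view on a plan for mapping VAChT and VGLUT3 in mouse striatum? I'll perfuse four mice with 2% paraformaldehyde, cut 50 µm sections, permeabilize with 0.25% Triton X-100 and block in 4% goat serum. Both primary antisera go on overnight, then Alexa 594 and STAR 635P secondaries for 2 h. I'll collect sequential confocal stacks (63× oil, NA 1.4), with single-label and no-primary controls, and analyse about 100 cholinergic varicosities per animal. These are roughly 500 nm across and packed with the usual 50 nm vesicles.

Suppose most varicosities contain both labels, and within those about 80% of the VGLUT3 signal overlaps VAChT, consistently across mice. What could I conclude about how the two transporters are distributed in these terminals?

I'll start by comparing the structures with what the microscope resolves. With these red dyes at NA 1.4, I'd expect roughly 250 nm resolution laterally and 600 to 700 nm axially. A 500 nm varicosity is therefore about two resolution elements wide and one deep. If 50 nm vesicles fill a fifth of it, it holds roughly 200, with dozens contributing to each blurred spot.

Could that blur alone produce 80% overlap? If I imagine every vesicle carrying just one transporter, with the two kinds intermingled, each spot still contains both colours and overlap approaches 100%. Even separate clusters 100 to 200 nm apart would overlap heavily. The measurement is near saturation whether or not any vesicle carries both, and it would be equally so in all four mice. Nor can I read the remaining 20% as VGLUT3-only vesicles, since thresholds and a small chromatic offset could account for it.

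I also wonder about neighbouring terminals merging along the optical axis. That will create occasional false pairs, but is unlikely to make most varicosities double-positive, particularly as striatal cholinergic interneurons are known to express VGLUT3.

So I'd conclude that most cholinergic varicosities contain both transporters, with distributions that overlap at confocal resolution. I couldn't say whether they share vesicles or occupy separate pools. For that, I'd use STED on well-dispersed isolated vesicles, compared against chance coincidence, or vesicle immunoisolation for one transporter followed by blotting for the other.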